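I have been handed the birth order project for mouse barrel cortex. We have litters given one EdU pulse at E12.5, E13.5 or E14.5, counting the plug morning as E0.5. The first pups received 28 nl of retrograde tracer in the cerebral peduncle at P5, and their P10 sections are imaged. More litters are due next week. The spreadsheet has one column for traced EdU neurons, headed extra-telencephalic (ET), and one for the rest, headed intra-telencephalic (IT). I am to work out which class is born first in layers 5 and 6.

Adding up those columns would make nearly the whole E12.5 cohort IT and could reverse the birth order. A small peduncle injection mainly labels E13.5-born neurons. It misses almost all those born at E12.5, but they lack callosal labeling too, so I have no grounds for calling them IT.

I need a positive IT label. Immature IT neurons broadly send axons into the corpus callosum, even many that later lose them, while traced ET neurons almost never do. Here is what I will do with the new litters.

1. I will inject at P5, since pruning eventually removes about two thirds of layer 6 callosal labeling. I must hit the tract itself, because cortical injections reach only some axons.
2. I will saturate it with 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Each site gets about 460 nl over depths of 1.05–1.35 mm, no faster than about 9 nl per second.
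3. I will adjust these coordinates in pilots until tracer is confined to the tract at two hours.
4. At P10, I will examine the opposite hemisphere. Most upper-layer and layer 5A neurons, and roughly 30% in layers 5B and 6, should be labeled. Poor fills inflate ET counts, so I will reject them.
5. I will check that labeling largely avoids CTIP2-positive cells and, in some pups, barely overlaps a second color injected subcortically.
6. For each layer and birth date, I will divide tracer-positive EdU excitatory neurons by all EdU excitatory neurons to get the IT fraction.

Negative cells are only presumptive ET, because deep-layer labeling may be incomplete. I will list those missed by both routes separately and stain for TLE4. I expect traced ET births to peak at E13.5, with much of deep-layer IT production following at E14.5.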